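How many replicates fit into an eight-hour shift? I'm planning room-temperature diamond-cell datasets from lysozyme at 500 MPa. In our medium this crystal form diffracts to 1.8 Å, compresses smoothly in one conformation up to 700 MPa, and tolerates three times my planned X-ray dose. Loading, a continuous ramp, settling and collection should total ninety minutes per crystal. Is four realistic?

Best answer: Radiation damage is the usual concern at room temperature, but your dose leaves ample margin.

Going straight to a high target can upset a schedule for another reason. If the molecules change shape en route, the lattice may lose order, probably because they don't all change at once. Ras crystals behave like this near 300 MPa, and are given an overnight pause around 200 MPa, which would never fit inside your shift.

However, that requires a second conformation to switch into, and your crystals keep the same one well past your target. Use the continuous ramp and collect when the readings are stable. Four crystals will take six hours, leaving two spare.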